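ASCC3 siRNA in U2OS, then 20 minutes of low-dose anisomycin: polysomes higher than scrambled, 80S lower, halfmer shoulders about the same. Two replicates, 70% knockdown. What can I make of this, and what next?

Your result fits slower clearance of collided ribosomes, as expected when ASCC3 isn't there to split them, but it doesn't yet show that. More initiation or slower elongation would also move 80S into polysomes. The unchanged halfmers don't count against it, since anisomycin can produce them even without ZNF598, which acts upstream of ASCC3. Check your 60S peak instead. ZNF598 loss blunts the drug-induced shift from polysomes into both 60S and 80S, so I'd expect lower 60S too, though ASCC3 knockdown in U2OS may differ.

Next I'd run scrambled and ASCC3 siRNA, each with and without anisomycin, and split each lysate into undigested and RNase A-treated halves. In the undigested halves, compare the drug-induced changes in polysomes, 60S and 80S. For the others, titrate the enzyme until untreated control polysomes just collapse, then compare disome plus trisome area as a fraction of total ribosomal signal. A larger drug-induced increase after knockdown supports collision buildup. Polysomes that are equally raised without drug, with no extra resistant disomes, point to a general translation change.

From the same lysates, blot for ubiquitinated eS10 or uS10, with 10 mM N-ethylmaleimide in that aliquot. ASCC3 acts after ubiquitination, so the signal should persist or rise. Check phospho-eIF2α too, as a difference could explain altered initiation. If disomes do accumulate, sampling 0, 15 and 45 minutes after washout tests clearance more directly.

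A 70% knockdown is workable, though the remaining protein may blunt the effect. Get a third replicate and confirm with a second siRNA or, better, rescue with siRNA-resistant wild type against an ATPase-dead mutant.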